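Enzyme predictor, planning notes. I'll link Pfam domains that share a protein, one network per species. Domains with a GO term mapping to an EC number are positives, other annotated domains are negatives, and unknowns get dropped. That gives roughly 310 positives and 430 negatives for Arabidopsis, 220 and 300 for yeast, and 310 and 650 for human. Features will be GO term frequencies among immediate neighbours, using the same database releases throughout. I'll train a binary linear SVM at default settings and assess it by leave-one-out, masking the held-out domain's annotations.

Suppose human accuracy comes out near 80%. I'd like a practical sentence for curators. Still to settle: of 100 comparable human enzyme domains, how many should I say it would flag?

Let's put the human counts on the board. We have 310 enzyme domains and 650 others, making 960, so 80% accuracy means about 192 mistakes. Calling everything a non-enzyme already scores 68%. The curators are asking about sensitivity, which depends on how many of those mistakes fall among the 310 enzymes.

Could the errors be lopsided enough to matter? To flag 80 of every 100 enzymes, we would need 62 missed enzymes and 130 false alarms. But a default SVM penalises margin violations equally for every example, and we have twice as many negatives, so ambiguous regions tend to go to the non-enzyme class. We should expect plenty of ambiguity, because many domains have few annotated neighbours and therefore sparse, uninformative features. Missed enzymes will probably outnumber false alarms.

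Now we can try some plausible values while holding accuracy at 80%. At 90% specificity, we have 65 false alarms and 127 misses, so we find 183 of 310 enzymes, or 59%. At 95% specificity, we have about 33 false alarms and 159 misses, so we find about 49%. With no false alarms at all, we would find just 38%. The same headline accuracy covers all of these, and the gap from 80 is large enough to mislead a curator.

So we cannot get the number from accuracy alone, and we should not say 80. Our rough expectation is 50 to 60, but the number to publish is 100 times the leave-one-out true positives divided by 310. We can then write, "Of 100 comparable annotated human enzyme domains, the method flags about N, while wrongly flagging about M of 100 non-enzyme domains," filling in both from the confusion matrix. If that misses too many, we can weight the classes or tune the threshold within the training folds, accepting more false alarms.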